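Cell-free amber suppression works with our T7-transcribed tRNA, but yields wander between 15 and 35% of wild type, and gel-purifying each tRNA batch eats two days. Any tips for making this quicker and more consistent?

I'd replace gel purification with one large, column-purified batch, refolded the same way each time.

1. Transcribe from a PCR template with 2'-O-methyl groups on the reverse primer's first two 5' nucleotides, which reduces the extra 3' bases that prevent charging.

2. Treat with DNase, phenol extract, then purify by anion exchange or a small-RNA spin column. Compare once against gel-purified material, and freeze single-use aliquots.

3. Before use, heat to 80 °C for two minutes, add magnesium chloride to 10 mM at about 60 °C and cool slowly.

4. Titrate tRNA over roughly 2 to 20 µM, then synthetase, and work on the plateau. Count the magnesium carried in with the tRNA.

If yields still wander with one tRNA batch, suspect the extract or synthetase, and aliquot single lots of both.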